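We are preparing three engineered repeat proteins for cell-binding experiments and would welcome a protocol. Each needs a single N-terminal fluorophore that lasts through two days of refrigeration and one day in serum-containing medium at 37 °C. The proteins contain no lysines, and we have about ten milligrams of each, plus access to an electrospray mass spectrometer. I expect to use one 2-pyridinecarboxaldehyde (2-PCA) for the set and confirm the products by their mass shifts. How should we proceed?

Your 2-PCA is a sensible candidate, but make it compete with others on each protein. Having no lysines does not guarantee terminal labeling. These reagents can form durable adducts at other, still unidentified sites, and a mass shift only counts labels. The evidence for this is narrow, so your proteins may or may not be affected.

First, verify that each terminus is unblocked. Proline in the second position would eliminate both 2-PCAs and triazolecarbaldehydes.

Next, set up small parallel reactions with differently substituted 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. Hold 50 µM protein in pH 7.5 phosphate at 37 °C for 23 hours with 100 equivalents of reagent. For ethynylbenzaldehyde, use 10–25 equivalents, trading conversion for less overlabeling.

Measure intact masses, dialyze for 24 hours at 4 °C, and measure again. Score single labeling as its intensity divided by the combined intensity of unmodified and all modified protein. Keep a separate score for multiple labeling, and note any 2-PCA product 18 Da heavier than the expected dehydrated one, as it can signal a side reaction.

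Pay closest attention to extra labels that remain after dialysis. A doubly labeled molecule can shed its terminal label and then pass for the product you want. For any such pair, either establish the single label's position by digestion and tandem mass spectrometry or abandon the reagent.

Then rehearse your schedule of two cold days and one warm day. Keep dialyzing, since free reagent replaces lost label and conceals instability. Calculate the loss as 1 − (current labeled fraction / initial labeled fraction). To mimic competition in serum, expose another aliquot to 1,000 equivalents of a dipeptide. If retention is poor, change reagent, because moving the pH between 6 and 8 achieves little.

Finally, choose by how much single, terminal label survives, and repeat the checks with the fluorophore attached. You may need different reagents for different proteins.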